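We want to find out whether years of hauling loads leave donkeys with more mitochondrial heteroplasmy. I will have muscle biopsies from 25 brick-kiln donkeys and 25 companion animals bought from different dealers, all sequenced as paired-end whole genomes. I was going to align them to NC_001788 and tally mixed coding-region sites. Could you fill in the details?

Sort the animals by mitochondrial clade before you tally anything. A donkey's reads yield far more mixed sites on the other clade's reference than on its own. NC_001788 is Clade B, so if the kiln dealer supplies more Clade A animals, ancestry will look like an effect of work. Deep coverage from muscle will not protect you.

Use your planned alignment as a first pass in BWA-MEM. Drop duplicates and quality-failed reads, keeping properly paired primary alignments with mapping quality above 30. Call consensuses in ANGSD with base quality at least 20 and depth at least 5, and read each animal's clade from a coding-region tree.

Next, remap the Clade A animals to MK982180, changing nothing else. This greatly reduces their mixed calls and largely removes the artificial gap between clades. Count sites where the minor base reaches 0.15.

Leave any sample exclusions until this point, or you risk discarding good biopsies for their ancestry. Then compare kiln and companion donkeys using MK982180 counts for Clade A and NC_001788 counts for Clade B.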